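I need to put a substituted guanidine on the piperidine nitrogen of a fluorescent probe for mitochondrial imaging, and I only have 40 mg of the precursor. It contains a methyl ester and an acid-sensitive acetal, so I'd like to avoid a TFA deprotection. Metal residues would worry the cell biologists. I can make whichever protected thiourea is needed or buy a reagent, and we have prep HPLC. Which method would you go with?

I'd use an Fmoc-protected thiourea activated with EDC, which needs no metal and lets you deprotect with mild base. I'm assuming your substituent comes from a primary amine, since the thiourea needs both NH groups to form the carbodiimide.

1. Stir that amine with Fmoc isothiocyanate (1 equivalent) in DCM, from 0 °C to room temperature, for about an hour. Purify the thiourea on a short silica column.
2. Rehearse the whole sequence on a cheap piperidine, then on 2 to 3 mg of probe. Commit the rest in two portions.
3. Stir the thiourea (1.5 equivalents), EDC hydrochloride (2 equivalents) and DIPEA (2 equivalents) in dry DCM for 10 to 15 minutes at 0 °C, then add the probe to about 0.05 M. Preactivation helps because your free piperidine can itself remove Fmoc. If the probe is a salt, add another equivalent of DIPEA.
4. Let it warm in the dark and follow it by LCMS, allowing anything from two hours to overnight. Wash with bicarbonate before deprotecting, while the product still extracts easily.
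5. Remove Fmoc with 10 to 20% piperidine in DMF, checking after 15 minutes and stopping as soon as it's done. Precipitate with cold ether, keeping the supernatant until you've checked it.
6. Purify by prep HPLC with acetonitrile and 10 mM ammonium acetate, then freeze-dry promptly. Avoid TFA in the eluent, as it can cleave the acetal while the fractions concentrate.

If the coupling stalls, try Mukaiyama's reagent (1.5 equivalents) with DIPEA (3 equivalents) in DMF. Iodine (1.2 equivalents) with N-ethylmorpholine (10 to 20 equivalents) in DCM is another option, but pilot it, as it may not suit your piperidine or dye. Avoid tetramethylpiperidine as the base there, since it competes with secondary amines for the carbodiimide. If premature Fmoc loss is the problem, a Cbz thiourea is sturdier, but it needs hydrogenolysis, a dye that survives reduction, and palladium scavenging afterwards.

If an unsubstituted guanidine would do, buy 1H-pyrazole-1-carboxamidine hydrochloride and use 2 equivalents with 4 of DIPEA in DMF overnight, with no deprotection needed. Whichever route you take, store the probe dry and frozen, since free-base guanidine promotes ester hydrolysis.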